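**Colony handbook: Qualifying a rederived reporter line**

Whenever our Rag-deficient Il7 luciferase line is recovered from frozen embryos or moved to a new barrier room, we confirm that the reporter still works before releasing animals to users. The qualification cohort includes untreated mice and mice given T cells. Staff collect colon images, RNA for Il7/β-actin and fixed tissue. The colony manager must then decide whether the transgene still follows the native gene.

Do not reject the line merely because transfer lowers light and raises Il7/β-actin. A faithful reporter can do this. Light scales with the number of producing cells multiplied by their promoter activity. Normalized mRNA scales with their share of the tissue multiplied by their transcript content, divided by mean reference transcripts per cell. When epithelium is lost, both Il7 and β-actin go with it, leaving their ratio largely unaffected.

1. **Collect at eight to twelve weeks and score the epithelium.** Measure crypt height, producers per crypt and the proportion positive for Ki67. By then, T cells should have reversed IL-7-driven overgrowth, making the colon clearly dimmer.
2. **Judge qPCR against its own expectation.** Look for a modest increase, because T cells remove IL-7 and thereby seem to relax the repression its receptor exerts on Il7.
3. **Include Rag-deficient hosts without the IL-7 receptor.** These test the feedback explanation. Expect no overgrowth, higher starting mRNA and no response to transfer, with standard recipients rising toward their value.
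4. **Run two T-cell controls.** Receptor-deficient cells should leave overgrowth in place, but confirm that they engrafted. Mice with only naive T cells of irrelevant specificity should look reconstituted. Together, these outcomes favor consumption over inflammation.
5. **Correct the light before deciding.** Using one collection date, divide the fold change in excised-colon signal by the fold change in producer number. Agreement in direction with qPCR supports releasing the line.
6. **Investigate before failing a cohort.** Leukocyte RNA from colitis or selective loss of a minor producer population can spoil the comparison. Germ-free housing, antibiotics or sampling small intestine should weaken the response because there is less overgrowth to reverse.
7. **Set acceptance ranges locally.** Supporting imaging data are sparse and outside results are mixed, so check the pattern in each colony. Passing does not establish available IL-7 protein or increased transcription per cell. The latter requires nascent RNA from sorted producers.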